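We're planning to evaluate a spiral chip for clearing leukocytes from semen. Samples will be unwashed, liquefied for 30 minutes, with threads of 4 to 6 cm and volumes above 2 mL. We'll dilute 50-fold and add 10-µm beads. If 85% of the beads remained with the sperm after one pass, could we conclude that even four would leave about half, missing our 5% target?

Your projection assumes that each cycle meets the same feed. When a process alters the liquid passing through it, its first cycle can be a poor guide to the rest.

Viscous semen is such a liquid. Gel-like material probably survives dilution and crowds large particles away from the inner wall, then gets broken up or discarded during recirculation. Sperm focus normally throughout. Raising 0.85 to the fourth power would therefore exaggerate the final contamination, and you might reject a useful chip.

Expect one or two passes that mostly condition the sample, followed by passes that purify it. Four can bring carryover down to a couple of percent, although the evidence covers only one design. Start with 50 mL, hold the flow rate optimised for washed cells, and rerun only the outer output. Measure the retained bead fraction separately for each of four passes, and multiply those values. Confirm by imaging that the beads move back inward, then verify with real leukocytes.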